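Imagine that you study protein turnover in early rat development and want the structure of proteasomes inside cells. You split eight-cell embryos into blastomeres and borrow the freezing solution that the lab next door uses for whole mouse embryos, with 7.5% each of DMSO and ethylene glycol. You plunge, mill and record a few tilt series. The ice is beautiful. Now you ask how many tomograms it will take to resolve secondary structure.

Each of those images forms because protein scatters electrons a little more than the solvent around it. Your software aligns particles using that small difference, and cryoprotectant shrinks it. Too little cryoprotectant announces itself with crystals, but too much passes inspection. So before counting tomograms, walk the dose down until vitrification fails, then take the lowest level that works every time.

Your landmark comes from the mouse. A 35 µm blastomere from a 6/8-cell embryo needs 2.33% of each agent, about a third of the whole-embryo dose, and 1.75% falls short. For rat cells you must locate that boundary yourself, and likewise for oocytes or zygotes.

Here is the mouse routine you would adapt. Dissolve the zona in acidic Tyrode's for around 10 seconds and rinse five times in KSOM. Allow up to 2 minutes at 37°C in PBS containing 0.5% trypsin and 1 mM EDTA. Rinse briefly five times in PBS containing 4% BSA and 0.5 mM EDTA, and tease the cells apart there with a 50 µm pipette.

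Next come two 3-minute baths in KSOM, at 1.75% and then 2.33% of each agent. Vary that final concentration upward and downward between batches. Transfer cells in 2–3 µL to glow-discharged gold R2/2 grids, 200 mesh, leaving room between them because crowding hinders vitrification. Blot for roughly 6 seconds at 25°C and 95% humidity. Aim to be in ethane within ten minutes of beginning dissociation. Then mill, inspect the ice and choose your dose.

Have you harmed the cells? See whether they reaggregate into blastocysts, and whether your map matches one from intact cells. Have you gained anything? The dose's own contribution has not been isolated, so judge contrast with thickness and defocus held equal.

Now you can count. Graph inverse squared resolution against the natural logarithm of particle number. The slope is 2/B, so steeper is better. Read off the particles your target demands, and divide by your yield per tomogram or per embryo.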